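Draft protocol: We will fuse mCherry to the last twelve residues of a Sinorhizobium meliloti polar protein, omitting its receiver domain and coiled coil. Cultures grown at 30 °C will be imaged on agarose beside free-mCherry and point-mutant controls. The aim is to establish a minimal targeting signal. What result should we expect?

Comments: The claim rests on one labelled form of a very small molecule, whose apparent affinity may be partly borrowed from the label. A purification tag on a drug-like probe, for example, can increase capture of irrelevant RNAs, probably by binding them weakly.

You may see foci and diffuse controls even if the tail cannot localize alone. In E. coli, nominally monomeric mCherry can apparently provide the pairing that a deleted coil once supplied. That is only a suspicion in your organism, so test it:

1. Fuse the tail to monomeric superfolder GFP, with lysine 206.
2. Build matched dimerizing fusions, one with alanine 206 and one with N149Y.
3. Compare at similar protein levels, including each free tag.
4. If only the dimerizing fusions form foci, report the tail as sufficient when dimerized.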